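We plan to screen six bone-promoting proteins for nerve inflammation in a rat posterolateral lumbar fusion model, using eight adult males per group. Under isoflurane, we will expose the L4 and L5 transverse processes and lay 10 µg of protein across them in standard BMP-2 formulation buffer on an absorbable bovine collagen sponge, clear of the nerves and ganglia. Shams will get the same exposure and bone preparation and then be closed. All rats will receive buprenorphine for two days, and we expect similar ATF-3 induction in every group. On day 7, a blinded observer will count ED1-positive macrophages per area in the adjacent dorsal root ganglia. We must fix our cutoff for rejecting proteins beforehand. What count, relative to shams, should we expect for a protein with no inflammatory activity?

The tempting answer is the sham count, but that holds only if everything delivered with the protein is inert. Your shams receive neither sponge nor buffer.

Surgery and bone preparation can recruit macrophages, but both are matched, as are isoflurane and buprenorphine. Compression is unlikely with the implant clear of the nerves, and similar ATF-3 induction, if confirmed, would argue against unequal neuronal injury. It would not exclude inflammation, since macrophages can accumulate without additional axonal damage.

The vehicle is harder to dismiss. Standard BMP-2 buffer is acidic, at about pH 4.5. Tissue fluid should neutralize it well before day 7, although early irritation could leave a cellular response. Bovine collagen will still be undergoing resorption by macrophages at that time, and mediators could diffuse to nearby ganglia without contact. On the other hand, the sponge is only mildly inflammatory, and distance and clearance limit exposure. An inactive protein could therefore score above sham, by an amount that your design cannot separate from a protein effect.

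The opposite error is also possible. If surgery alone brought ED1 counts near their ceiling, an inflammatory protein could resemble sham. That seems less likely when the nerves themselves are left intact.

I would expect an inactive protein to match sponge plus buffer, with a count at or modestly above sham. I am confident in that comparator, but unsure of the size of any excess, so no particular multiple of sham is defensible in advance.

Add eight concurrent rats receiving the same surgery and a buffer-soaked sponge, and fix your cutoff relative to them, where the expected ratio for an inactive protein is one. Prespecify rejection when a protein exceeds that group by the smallest margin you consider harmful and the increase is significant by Dunnett's test across the six comparisons, treating each rat as one observation.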